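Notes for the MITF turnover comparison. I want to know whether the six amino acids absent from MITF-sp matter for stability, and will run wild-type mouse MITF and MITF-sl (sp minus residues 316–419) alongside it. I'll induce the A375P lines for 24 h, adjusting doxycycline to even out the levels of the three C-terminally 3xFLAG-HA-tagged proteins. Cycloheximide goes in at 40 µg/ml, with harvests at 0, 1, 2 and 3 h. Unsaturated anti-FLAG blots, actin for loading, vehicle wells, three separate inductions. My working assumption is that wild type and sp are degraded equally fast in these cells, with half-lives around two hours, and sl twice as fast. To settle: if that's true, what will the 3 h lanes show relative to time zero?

Cycloheximide at 40 µg/ml stops nearly all translation within minutes, so each lane shows what remains of the protein present at time zero. With first-order decay, the fraction left is 0.5 raised to the power of elapsed time divided by half-life. Three hours is 1.5 half-lives for wild type and sp. Twice the degradation rate gives sl a one-hour half-life, so it goes through three.

Could the different doxycycline doses distort this? They set how much protein is made beforehand, but leftover transcript cannot replenish it once translation is blocked. Each line is also compared with its own time zero, and matching the starting levels puts a similar load on the degradation machinery. Actin is stable enough over three hours to serve for loading, and the vehicle wells should stay roughly level.

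At 1 and 2 h, wild type and sp should be at about 71% and 50%, and sl at 50% and 25%. I will quantify all the MITF bands in each lane together, since phosphorylation can split the signal.

After normalising to actin, the 3 h lanes should show wild type and sp both at about 35% of their starting signal, and the faster-migrating sl at about 12.5%. That is roughly a third left for the first two, with no effect of the six amino acids, and an eighth left for sl.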